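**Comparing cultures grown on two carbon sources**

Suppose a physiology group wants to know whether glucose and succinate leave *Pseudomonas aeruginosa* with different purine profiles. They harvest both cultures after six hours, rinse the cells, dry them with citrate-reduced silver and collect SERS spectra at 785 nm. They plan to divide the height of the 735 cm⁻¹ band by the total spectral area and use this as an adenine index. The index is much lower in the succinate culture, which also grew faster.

The index means little until the main contributor to each spectrum is known. Rinsing clears the medium, but drying appears to release whatever the cells contained. Pyocyanin, although normally secreted, can then dominate, enlarging the total area and lowering the index without any fall in adenine. It may do so in late exponential phase while being insignificant both earlier and in blue-green stationary cultures. Neither equal clock time nor similar broth colour makes two cultures comparable.

Begin by following growth in each medium from a starting optical density of 0.15. Harvest in early exponential, late exponential and stationary phase. Roughly 3, 6 and 24 hours is a starting guide, to be shifted to fit each growth curve.

Bring each harvest to optical density 0.3 and verify by plating. Strong adsorbers probably take the limited silver sites in denser samples, and dividing by total area cannot undo that.

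Wash the cells from 1 mL three times in water and combine them with 80 µL of colloid. Dry 10 µL drops on foil for 90–180 minutes, then read the ring with a spot of about 60 µm or average many positions.

Next, compare entire spectra with standards on the same colloid. Guanine-, adenine- and uracil-related bands fall near 663, 735 and 799 cm⁻¹, while pyocyanin is usually quoted near 1350, 1560 and 1600 cm⁻¹. Include blank colloid, both sterile media, the filtered last wash and supernatant from cells mixed with colloid but left wet. Bands exclusive to dried cells favour release during drying.

Finally, collect triplicates on three separate days. Calculate the index only at a matched phase where nucleobases reproducibly dominate in both media. If none exists, report that the index cannot answer the question. Support for the release mechanism is indirect and comes from one laboratory, so these controls are needed in each medium.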